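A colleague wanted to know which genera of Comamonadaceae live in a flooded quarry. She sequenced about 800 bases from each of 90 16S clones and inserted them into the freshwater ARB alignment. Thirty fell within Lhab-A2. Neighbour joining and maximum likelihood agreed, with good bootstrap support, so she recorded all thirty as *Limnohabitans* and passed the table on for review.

The thirty Lhab-A2 clones need another look, because that tribe appears to combine the *Limnohabitans* lineage LimD with relatives of *Polaromonas*. Her two algorithms and all their bootstrap replicates used one alignment, so their agreement cannot reveal its errors. A few misaligned bases can matter between these genera.

Above all, she should ungap the references and realign them together with her clones in MAFFT. The set must span the tribe and include near-full-length cultured representatives of every adjacent genus, among them *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. Without *Polaromonas*, its misplaced relatives have nothing to join.

She should then select a model, infer likelihood and Bayesian trees, and compare the new and original alignments at full length and at 800 bases. If Lhab-A2 divides, she should follow each clone into its branch and inspect any covered probe sites. LimD carries the R-BT065 and Rho-BAL47 targets, while the other branch lacks both. A genus name requires support at both lengths after realignment and no conflicting signature. Otherwise, the entry should read "Comamonadaceae, Lhab-A2".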